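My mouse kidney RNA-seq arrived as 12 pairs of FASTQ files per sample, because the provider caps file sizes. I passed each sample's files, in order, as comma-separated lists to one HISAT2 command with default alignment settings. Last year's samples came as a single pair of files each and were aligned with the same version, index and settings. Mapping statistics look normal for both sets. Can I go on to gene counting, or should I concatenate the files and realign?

You can go on to counting. Dividing reads matters when the pieces go to independent HISAT2 processes. Each then learns its own splice sites and can miss alternative placements, so some multimapped reads are reported as unique.

Your 12 pairs all went into one process, which keeps its learned junctions as it moves from file to file. That is already an unsplit alignment, just like last year's, and concatenating would gain you nothing. Count both sets with the same annotation and settings, and handle sequencing batch as you normally would.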